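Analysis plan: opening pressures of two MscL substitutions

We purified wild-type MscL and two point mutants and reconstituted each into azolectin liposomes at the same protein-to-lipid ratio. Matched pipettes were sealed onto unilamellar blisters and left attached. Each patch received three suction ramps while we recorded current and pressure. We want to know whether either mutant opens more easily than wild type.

We will take each patch's threshold from its first ramp, as the measured pressure at the first evoked opening, and compare each mutant with wild type using one value per blister. The other ramps will serve as a stability check.

First ramps can mislead on intact mammalian cells, where the cytoskeleton probably resists stretch and produces small, partial responses with similar thresholds across variants. Those patches need repeated suction until full responses emerge. Our liposomes contain only lipid and purified channel, so there is no cytoskeleton to loosen, and three ramps will suffice.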